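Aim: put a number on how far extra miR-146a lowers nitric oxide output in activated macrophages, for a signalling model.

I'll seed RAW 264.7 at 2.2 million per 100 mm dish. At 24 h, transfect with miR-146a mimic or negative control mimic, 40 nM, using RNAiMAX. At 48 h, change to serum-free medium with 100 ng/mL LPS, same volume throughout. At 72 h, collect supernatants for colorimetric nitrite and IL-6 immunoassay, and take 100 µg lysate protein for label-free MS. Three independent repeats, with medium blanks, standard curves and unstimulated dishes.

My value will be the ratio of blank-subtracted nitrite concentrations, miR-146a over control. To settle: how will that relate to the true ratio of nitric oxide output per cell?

With equal volumes, my nitrite ratio is the per-cell output ratio multiplied by the ratio of viable cell numbers during stimulation. Could the mimic kill enough cells to matter? To fake a halving, it would have to remove half the cells relative to control. Both arms share the lipid, RNA dose, serum withdrawal and LPS, so only sequence-specific loss counts. I have little reason to expect much from 40 nM miR-146a, which mainly dampens TLR signalling. Even a 10% deficit would only turn a true 0.60 into 0.54.

Could substrate run out and flatten the difference? I estimate roughly 10–20 million cells at stimulation, producing perhaps 20–60 µM nitrite in 10 mL, or 0.2–0.6 µmol. Assuming DMEM, the fresh medium supplies about 4 µmol arginine, leaving room for nitrate formation and other consumption. That nitrite level also suits the Griess range, and the fraction of NO ending up as nitrite should be similar in both arms.

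I therefore expect my ratio to approximate the true per-cell ratio, averaged over the 24 hours of LPS exposure, without a large systematic bias. Total lysate protein per dish, which I will measure anyway before taking 100 µg, will let me correct for any modest difference in cell mass.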